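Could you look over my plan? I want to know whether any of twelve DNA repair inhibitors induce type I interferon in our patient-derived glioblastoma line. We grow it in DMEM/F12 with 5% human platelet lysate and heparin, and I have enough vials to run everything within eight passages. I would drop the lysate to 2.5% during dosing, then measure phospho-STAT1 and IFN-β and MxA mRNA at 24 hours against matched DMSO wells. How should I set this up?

The platelet lysate stands out, because it can itself activate IRF3, STAT1, IFN-β and MxA. Signalling persists at 2.5%, so your DMSO wells may already be stimulated. A compound adding signal S to baseline B gives a fold change of 1 + S/B, so real inducers could look weak.

Move the screen into fetal bovine serum (FBS). At the first passage, split cells into 10% FBS without heparin, FBS with heparin, and your lysate medium. Allow two or three passages, although the time needed is unknown.

Compare unstimulated cells at equal density at 24 hours, using three independent cultures. Blot phospho-STAT1, total STAT1 and a loading control. Calculate IFN-β and MxA as 2^(−ΔΔCt), always against the FBS vehicle, since separate calibrators hide the shift.

Once the FBS baseline is low and stable, and cells respond to interferon and transfected poly(I:C), bank them and screen in one serum lot. The evidence comes from one line and one lysate used with heparin, so keep lysate, at early passage, if your baselines are equally low and responses similar.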